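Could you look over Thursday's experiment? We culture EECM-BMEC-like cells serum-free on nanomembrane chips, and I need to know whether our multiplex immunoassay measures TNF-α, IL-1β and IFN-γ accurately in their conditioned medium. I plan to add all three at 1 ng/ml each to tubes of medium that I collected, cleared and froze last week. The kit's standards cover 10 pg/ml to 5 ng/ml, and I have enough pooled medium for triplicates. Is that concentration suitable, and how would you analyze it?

Yes, 1 ng/ml is suitable. It would worry me on the living monolayers, where an overnight exposure to that combination can cause cell loss at 50 to 100 pg/ml each, and where I would work upward from 1 pg/ml while checking coverage. Your cytokines go into harvested medium and never meet the cells, so the assay's range determines the concentration. Run an ordinary recovery test.

1. Thaw and mix the medium, then divide it into spiked and unspiked portions. Keep the spike below 5% of the volume, and add equal diluent to the unspiked portion.
2. Put an identical spike into the kit's assay diluent as a reference.
3. Make twofold, fourfold and eightfold dilutions of the spiked medium, and assay everything in triplicate beside fresh standards.
4. For each cytokine, calculate percent recovery as 100 × (spiked medium − unspiked medium)/blank-corrected reference.
5. Accept roughly 80 to 120%, unless the kit specifies otherwise, and confirm that the dilution-corrected concentrations agree.

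If recovery falls outside that range, dilute the samples further or prepare the standards in matching medium.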